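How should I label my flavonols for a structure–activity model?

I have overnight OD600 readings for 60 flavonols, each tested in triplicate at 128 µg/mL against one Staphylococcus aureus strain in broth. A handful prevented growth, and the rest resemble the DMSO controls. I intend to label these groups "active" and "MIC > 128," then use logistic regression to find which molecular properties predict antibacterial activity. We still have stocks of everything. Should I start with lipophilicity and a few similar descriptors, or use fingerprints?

Best answer: A few descriptors suit a set this small, but your negative labels need more bench work first.

Certain flavonols stop S. aureus at a moderate concentration yet let it grow at two to four times that amount. Your "MIC > 128" group could contain compounds with MICs of 16 or 32 µg/mL, possibly your most potent ones. The model would then learn to associate their properties with inactivity. Triplicates cannot reveal this, because all three wells test the same dose.

Here is how to get usable labels.

1. Change the negatives to "no inhibition at 128 µg/mL; MIC not determined," adding the incubation time.
2. Rescreen all 60 in twofold dilutions from 512 down to 8 µg/mL at constant DMSO, and read the entire series. Don't borrow one compound's range for its relatives. Some need high doses, and some kill without regrowth.
3. Convert each reading to percent inhibition using 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. The compound blank contains the same dose without cells and helps correct for color and precipitate.
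4. Call anything reaching roughly 50% anywhere a provisional hit. A mean across doses or a forced sigmoid can erase activity confined to one or two wells.
5. Measure the hits' MICs over 2–512 µg/mL, extending downward if 2 inhibits. Store the lowest concentration that reproducibly prevents growth, with a separate column for higher concentrations that permit it.
6. Repeat any reversing series with hourly OD600 readings for 24 hours to distinguish real behavior from dispensing mistakes.

Then model confirmed activity anywhere in the range, reserving "MIC > 512" for compounds that allowed growth throughout.

You may find no reversals. The growth-curve evidence covers only a few compounds in one strain, and results differ among labs. The rescreen checks whether your own labels are affected.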